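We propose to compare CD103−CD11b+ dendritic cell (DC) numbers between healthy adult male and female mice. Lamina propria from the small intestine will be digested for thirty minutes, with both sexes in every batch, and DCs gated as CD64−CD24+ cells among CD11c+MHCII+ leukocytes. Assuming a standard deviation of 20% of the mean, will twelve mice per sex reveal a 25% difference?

Digestion varies from day to day, but balanced batches keep that from masquerading as a sex difference.

My other question was whether the calculation concerns the right cells, since one marker rule defines them. Such rules overcount wherever an unexamined population shares the profile. In colon, about 30% of this gate is CD14+, comprising CD26+ DCs and CD26− macrophages that lack CD64, and it takes CD14 and CD26 together to separate them. That error requires those cells to be present, however, and both subsets are essentially absent from healthy adult small intestine.

The standard gate is therefore adequate. For 80% power at the 5% level, you need roughly 16 × (20/25)², or a little over ten mice per group. Keep the panel, use twelve per sex, and include batch in the analysis.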